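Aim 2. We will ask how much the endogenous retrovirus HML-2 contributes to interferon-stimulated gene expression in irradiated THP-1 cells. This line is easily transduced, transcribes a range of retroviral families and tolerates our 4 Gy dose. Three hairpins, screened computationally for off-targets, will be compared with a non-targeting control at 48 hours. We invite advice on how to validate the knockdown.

Reviewer's comment. This aim equates the effect of a reagent with the contribution of its target. Whenever a reagent also disturbs something else that feeds the readout, the target is credited with both effects. JNJ303, for example, prolongs action potentials in zebrafish hearts, although it hardly blocks the fish version of its advertised potassium channel. Another target is probably responsible.

Here, other retroviral families can also supply interferon-inducing RNA, and any fall in them would make HML-2's share look too large. Hairpins predicted to be specific for HML-2 can indeed lower distant families, possibly through interferon or NF-κB feedback on their promoters. The evidence is narrow, so test for it.

On the first validation plate, measure HML-2 beside about five families chosen by expression, including distant ones. Check that their primers cannot amplify HML-2, include no-reverse-transcriptase controls, and test each hairpin with and without irradiation. Call a family spared only if its confidence interval excludes a meaningful drop. If others fall, attribute the phenotype to a reduction in several families.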